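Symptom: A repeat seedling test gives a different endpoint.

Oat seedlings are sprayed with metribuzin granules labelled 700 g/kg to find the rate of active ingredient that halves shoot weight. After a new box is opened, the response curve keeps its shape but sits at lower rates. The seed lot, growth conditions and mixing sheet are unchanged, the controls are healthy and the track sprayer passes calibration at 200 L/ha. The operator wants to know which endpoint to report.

Reporting the lower endpoint, or averaging the two, could attribute to the plants a difference that belongs to the boxes. Commercial pesticides can run from about a quarter under their stated content to more than a third over. Stronger granules raise every dose proportionally, giving a tidy curve that exaggerates potency while the sprayer still passes calibration. That range rests on limited evidence and cannot supply a correction, so investigate as follows.

1. Measure the active content of both boxes first. Take three representative portions from each for validated liquid or gas chromatography against a certified standard. Verify recovery, compare replicates and reanalyse anything surprising.

2. Rewrite the mixing sheet around the result. Granule mass in grams equals 1000 × intended rate (g/ha) × mixture volume (L), divided by the product of deposit (L/ha) and measured content (g/kg). Two litres for 140 g/ha at 200 L/ha takes 2.00 g by the label, but only 1.75 g if the box holds 800 g/kg.

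3. On rerunning, draw a sample from every stirred mixture as you fill the sprayer, and have it analysed. An unexpected concentration points to sedimentation, breakdown or an error in mixing or analysis. Freeze waiting samples together with spiked controls to track stability.

4. Spray and immediately weigh collection discs before the first pots, partway through and after the last. Multiply µL/cm² by 100 to obtain L/ha.

5. Multiply that deposit by the analysed g/L, check that the resulting rates cover the field rate of interest, and report the endpoint fitted to them. If correcting the earlier runs for box content does not reconcile them, look for another cause.

Where no analysis can be arranged, ask the supplier for certificates of analysis for both lots. Mark the rates as nominal, and extend the series upwards in case a box is weak.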